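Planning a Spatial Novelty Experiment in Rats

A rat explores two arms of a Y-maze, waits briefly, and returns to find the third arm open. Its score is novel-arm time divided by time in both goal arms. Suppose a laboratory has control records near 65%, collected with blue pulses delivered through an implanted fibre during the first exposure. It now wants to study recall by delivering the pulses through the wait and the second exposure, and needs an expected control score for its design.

An estimate of 65% could promise fifteen points of preference that will not be there. In mice, light during the delay and test can bring opsin-free controls to chance, although the same light during sampling leaves preference intact. Distraction is suspected, but the evidence is limited and may not extend to rats. Provisionally assume 50–55%, and pilot tethered, opsin-free rats under the intended timing. Proceed only if they clearly exceed 50%, and size the experiment from their scores. Controls at chance leave stimulation nothing to abolish.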